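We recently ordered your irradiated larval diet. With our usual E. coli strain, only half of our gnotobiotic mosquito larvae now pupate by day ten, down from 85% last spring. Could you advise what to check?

The new diet is the first suspect, assuming nothing else has changed. Irradiation and storage can deplete vitamins, and your E. coli may not make up the shortfall. A different particle size or a suspension that settles can also change the ration, so check the dry weight per larva and mix between wells. Clear water and small larvae suggest underfeeding, while thick, smelly water and deaths suggest overfeeding.

The quickest test is to split one hatch between your previous diet and the new one at half, normal and double ration, adding a normal ration group with filter-sterilised B vitamins. Use at least 24 larvae per group, include uninoculated controls and score to day 14 to separate delay from death. Rescue by vitamins points to a deficiency, while rescue by ration means you can simply adjust feeding. Keep plates dark, since light destroys riboflavin.

If both diets do poorly, restreak E. coli from frozen stock, check that the water is at your usual temperature, and try fresher eggs, watching for excess bleach exposure. Plating rearing water on days two and five will reveal poor bacterial growth or contamination.

If only the new diet fails, send us the lot number, storage conditions and results so that we can investigate, and use your previous diet meanwhile. Store the remainder cold, dry and dark.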